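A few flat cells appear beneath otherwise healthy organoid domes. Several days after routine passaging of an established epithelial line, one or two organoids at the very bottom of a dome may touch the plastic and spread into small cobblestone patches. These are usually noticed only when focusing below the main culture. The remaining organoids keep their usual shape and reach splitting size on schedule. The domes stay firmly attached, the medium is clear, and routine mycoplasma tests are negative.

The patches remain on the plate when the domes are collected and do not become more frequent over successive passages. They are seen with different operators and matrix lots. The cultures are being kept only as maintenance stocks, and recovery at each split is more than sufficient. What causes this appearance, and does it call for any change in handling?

These are organoids that settled onto the plastic before the matrix set. Given a stiff, adhesive surface, epithelial cells attach and spread as a monolayer, which produces the cobblestone patches. This is common and harmless, and your handling does not need to change. The patches stay behind at collection and are not increasing, so there is no sign that you are selecting for a different population.

Keep splitting on your usual schedule, collect the domes without scraping off the flat cells, and replate into fresh wells.

If you later want fewer patches, for an imaging experiment for example, these steps help:

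1. Warm the plate at 37 °C for at least an hour so that the base of each dome gels quickly.
2. Remove as much supernatant as possible from the pellet, keeping the final matrix at about 70% or more.
3. Invert the plate shortly after dispensing and let it set at 37 °C for 15 to 20 minutes, so that fragments settle away from the plastic. Domes of 20 to 30 µl hold well upside down.

It would only be worth revisiting if a substantial share of the organoids began to flatten or the domes became soft, which usually points to overdiluted or degrading matrix.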